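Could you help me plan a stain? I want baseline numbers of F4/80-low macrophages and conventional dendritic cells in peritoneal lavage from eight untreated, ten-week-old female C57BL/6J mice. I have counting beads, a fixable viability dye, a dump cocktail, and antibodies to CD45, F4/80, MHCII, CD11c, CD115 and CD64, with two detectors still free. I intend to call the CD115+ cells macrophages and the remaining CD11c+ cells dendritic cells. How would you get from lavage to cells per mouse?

Give one of those free detectors to intracellular RELMα. In mice like yours, the F4/80-low MHCII+ cells that carry both CD115 and CD11c are a mixture of monocyte-derived macrophages and probable conventional dendritic cells (cDCs). Your rule would call them all macrophages, which risks inflating that count at the expense of cDCs. Dropping them all would lose real macrophages, and your CD64 antibody will not separate them. RELMα picks out the ones whose replenishment depends strongly on CCR2, the receptor monocytes need to reach the cavity.

1. Collect the lavage, record its volume, and stain with the viability dye and surface antibodies.
2. Fix, permeabilize and stain for RELMα. Prepare a fluorescence-minus-one control that goes through the same treatment with only that antibody omitted.
3. Add beads and acquire. Gate live CD45+ singlets, exclude T cells, B cells, neutrophils and eosinophils, and select F4/80-low MHCII+ cells.
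4. Plot CD115 against CD11c. Count CD115− CD11c+ cells as cDCs and CD115+ CD11c− cells as macrophages. Neither needs RELMα.
5. Display RELMα for the CD115+ CD11c+ cells alone, with the threshold set from your control.
6. Add the RELMα+ cells to the CD115+ CD11c− cells to obtain your F4/80-low macrophage total.
7. Record the RELMα− double-positive cells as probable cDCs. They need their own column because monocytes also lack RELMα, so some could be monocyte-derived cells that have yet to express it.
8. Convert events to cells per mouse using the beads and the fraction of lavage stained.

Then work out the macrophage total a second time with the RELMα− double-positive cells included. Any conclusion that holds both ways is independent of their lineage. For your baseline table, give three numbers per mouse: F4/80-low macrophages, CD115− cDCs and probable cDCs.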